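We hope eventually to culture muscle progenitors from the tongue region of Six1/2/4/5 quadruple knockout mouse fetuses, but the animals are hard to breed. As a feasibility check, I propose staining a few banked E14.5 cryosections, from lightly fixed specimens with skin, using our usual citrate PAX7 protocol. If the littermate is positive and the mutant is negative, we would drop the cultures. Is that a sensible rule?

That rule could make you abandon cells that are there. With this genotype and preparation, PAX7+ cells can go undetected after citrate yet appear after cold acetone, while littermates stain normally. This hasn't been tested thoroughly, so check it directly in your region.

Pick mutant and control blocks that were dissected and fixed the same way. On adjacent sections, run your citrate protocol, acetone, and both together. For acetone, immerse the slides at −20°C for 10 minutes and air-dry for another 10. Block in 0.5% Triton plus 5% horse serum, and omit the primary from a companion slide for each treatment. Accept additional signal only if it is nuclear and missing from that companion.

Then estimate cell numbers in both genotypes with whichever treatment performs best, which can be citrate if acetone adds nothing. The cells may still prove too scarce to culture, but base that decision on these counts. Drop the project on grounds of absence only if all three treatments and an independent progenitor marker are negative.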